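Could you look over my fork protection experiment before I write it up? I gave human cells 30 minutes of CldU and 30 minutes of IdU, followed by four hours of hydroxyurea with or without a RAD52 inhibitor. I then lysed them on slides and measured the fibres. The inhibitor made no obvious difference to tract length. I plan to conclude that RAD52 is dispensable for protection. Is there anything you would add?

Repeat the experiment with an S1 nuclease digestion before spreading. Resection can strip one strand from a reversed fork's arm while its labelled partner still stains from end to end. S1 removes that partner, exposing a loss your present slides could miss.

Set up vehicle and inhibitor, each with and without 50 µM mirin, plus unstalled controls. Permeabilise the attached cells for 5–10 minutes in sucrose buffer containing 0.5% Triton X-100. Rinse with PBS and then zinc-containing S1 buffer at pH 4.6. Incubate paired dishes with 20 U/mL S1 or buffer alone at 37°C for half an hour, then wash, scrape, pellet and spread.

Score IdU in two-colour fibres against vehicle processed the same way. S1-dependent shortening that mirin rescues points to degradation by MRE11. Daughter-strand gaps are also cut, so confirm that native staining of a short IdU pulse rises and that mirin suppresses it. Use neutral comets to exclude breakage at your time point.

Support for this in RAD52-inhibited cells is still limited, so let your own replicates establish the size of any effect.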